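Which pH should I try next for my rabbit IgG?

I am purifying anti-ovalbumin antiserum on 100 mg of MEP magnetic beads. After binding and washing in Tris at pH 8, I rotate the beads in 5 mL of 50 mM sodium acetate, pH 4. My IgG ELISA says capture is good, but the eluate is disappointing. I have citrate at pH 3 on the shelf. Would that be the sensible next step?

Stay at pH 4 and raise the acetate tenfold. Your beads are at 20 mg/mL, where a column-strength eluent may free less than a fifth of the IgG. More acidic dilute buffers, citrate included, may do no better. With 0.5 M acetate, expect something like three quarters. Better buffering and the extra salt could both contribute.

Make it from 0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4. Disperse the washed beads fully in 5 mL, rotate for ten minutes, and collect the liquid on the magnet. A second round should bring the total to around nine tenths. Resist using less liquid, because crowded beads retain more antibody.

The price is purity, which may slip from above 90% to roughly 75%. Going to 1 M brings off still more contaminants and risks precipitation after freezing and thawing.

Not every lab sees this benefit, so try 0.05–1 M on aliquots at your own bead density and loading. Calculate eluted/(feed − unbound − wash) from ELISA amounts, look for albumin by SDS-PAGE, and keep the weakest buffer that yields enough.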